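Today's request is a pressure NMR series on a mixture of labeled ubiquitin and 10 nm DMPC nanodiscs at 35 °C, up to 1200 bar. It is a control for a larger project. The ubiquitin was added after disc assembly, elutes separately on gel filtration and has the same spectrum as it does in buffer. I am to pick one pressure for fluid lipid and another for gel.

Can I take these pressures from the protein-free phase diagram? That goes wrong when a protein sits in the bilayer, where it disorders nearby lipids and can postpone gelation by several hundred bar. In such a small disc, much of the lipid would be within its reach.

This ubiquitin, however, runs apart from the discs and shows no spectral sign of binding them. It is simply dissolved in the same buffer. The discs are empty, so the ordinary estimate applies.

With a melting temperature near 25 °C and a slope of about 60 bar/°C, I get a midpoint of 60 × (35 − 25) ≈ 600 bar. That is conveniently halfway through the available range, and I will keep the requested temperature.

I will collect the fluid reference at ambient pressure and the gel spectrum at 1200 bar. On the way up, proton spectra every 100 bar, each after 15 minutes of equilibration, will let me confirm that the acyl-chain signal has passed through its sigmoidal drop.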